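Dear colleague,

The marker KIM-1 is meant to tell toxicologists when a compound injures kidney cells grown in a chip. To reach the outflow, however, it must be both made and shed. Some compounds kill cells without raising it, possibly by reducing shedding. An event goes uncounted because reporting it takes further steps. Keep that in mind as we turn to your plan.

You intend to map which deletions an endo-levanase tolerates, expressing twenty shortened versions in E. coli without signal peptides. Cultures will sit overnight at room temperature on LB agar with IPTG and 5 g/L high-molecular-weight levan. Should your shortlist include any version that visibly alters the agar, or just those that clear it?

Transparency also lies some way downstream of the event that interests you, leaving room for positives to get lost. Cleavage is your cell injury, clearing your marker, and continued hydrolysis of long fragments probably your shedding. You might call a region essential when the enzyme works without it.

Happily, your plate can show more than a flat marker does. Endo-levanase can make levan agar cloudier, with expressing E. coli giving a wide turbid halo and concentrated purified enzyme a clear centre edged with haze. The evidence covers just one enzyme, and the reason is unproven.

Please shortlist both appearances. Include an empty vector, cut plugs from each zone, its border and far away, and melt them at 100°C. Run 0.5 µL by thin-layer chromatography, and accept a deletion as tolerated when its zone yields an oligosaccharide ladder missing from the controls.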